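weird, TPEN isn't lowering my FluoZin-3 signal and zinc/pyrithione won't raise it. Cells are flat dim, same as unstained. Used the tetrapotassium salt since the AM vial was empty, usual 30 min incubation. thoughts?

It's the salt. The tetrapotassium form of FluoZin-3 is charged and can't cross intact membranes, so it washed away and left you measuring autofluorescence. With no dye inside, TPEN and zinc/pyrithione have nothing to change, and a longer incubation won't help.

Get fresh AM ester and dissolve it in anhydrous DMSO. Load at 1 to 2 µM with 0.02% Pluronic F-127 in serum-free buffer for 30 minutes at 37 °C, wash, and allow another 20 to 30 minutes for de-esterification. Test one well with about 20 µM zinc plus 5 to 10 µM pyrithione first, which should brighten within minutes, then add 50 µM TPEN after washing to get your minimum. Resting signal is often low, so the zinc response is the better test of loading.

Meanwhile, you can check your optics and reagents with the salt. About 1 µM in buffer should light up with a few micromolar zinc and go dark with excess TPEN, using ordinary FITC settings.

If you need cell data before the AM arrives, borrow Zinpyr-1 or Zinquin ethyl ester. Both enter cells, though they report somewhat different zinc pools, so don't combine the numbers with your FluoZin-3 results. When the new vial comes, freeze it in dry, dark, single-use aliquots, since moisture hydrolyzes the ester and gives you this same problem.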